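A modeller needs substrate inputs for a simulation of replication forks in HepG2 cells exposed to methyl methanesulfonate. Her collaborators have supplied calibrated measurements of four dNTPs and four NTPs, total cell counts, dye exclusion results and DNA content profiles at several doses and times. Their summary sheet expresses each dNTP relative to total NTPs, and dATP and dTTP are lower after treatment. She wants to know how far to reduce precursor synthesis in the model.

Convert the measurements to amounts per intact cell before changing any synthesis rate. The reason follows from what enters an extract.

Suppose a sample contains N cells, of which a fraction f are intact. Each intact cell holds an amount d of one dNTP and an amount n of summed NTPs. If broken cells have lost their nucleotides, the extract contains D = Nfd and T = Nfn.

Dividing by all cells gives D/N = fd, so death lowers the answer even when d is constant. Dividing by NTPs gives D/T = d/n, which removes f but introduces n. Comparing treated with untreated cells therefore gives:

R = (fold change in d) ÷ (fold change in n).

Thus R measures the dNTP change only when n is steady. This drug can double or triple major NTPs in human cancer cells, and a doubling gives R = 0.5 with no depletion at all.

The pool itself obeys another relation:

Rate of change of d = synthesis − incorporation − other losses.

If incorporation slows while ribonucleotide reductase keeps working, d climbs until feedback or breakdown restores balance. These relations give the procedure.

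1. Calculate D/(Nf) for every dNTP, and T/(Nf), starting with the mildest exposure that slows replication.
2. Use R if T/(Nf) stays constant. If it moves either way, use D/(Nf). Report absolute amounts in both cases.
3. Inspect the DNA profiles, because cells gathering in early S phase can shift average pools.
4. Judge the four dNTPs together. Several marked decreases support restricted supply, whereas increases in most argue against it. One modest decrease does not justify cutting overall synthesis, although it could affect fork speed.

Findings are mixed on which pools rise, so the modeller should check each across her doses and times and enter it separately.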